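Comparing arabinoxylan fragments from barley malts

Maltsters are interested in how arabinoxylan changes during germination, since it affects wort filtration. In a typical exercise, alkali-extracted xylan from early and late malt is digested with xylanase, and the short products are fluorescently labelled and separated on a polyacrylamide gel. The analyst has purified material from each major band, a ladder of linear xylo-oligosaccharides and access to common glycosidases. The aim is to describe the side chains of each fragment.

Test every fragment with two arabinofuranosidases, GH62 and GH51, in separate tubes. Choosing one enzyme because it matches the linkage assumes that the surrounding sugars are irrelevant. In fact, a xylose bearing one arabinose can escape GH62 if the xylose beside it bears arabinose or glucuronic acid. This resistance can survive generous dosing and prolonged incubation, although GH51 still cleaves the bond. With GH62 alone, a malt rich in clustered arabinose could appear poor in arabinose.

1. Record the linkage, any capping sugar and the state of both neighbouring xyloses for each proposed side chain.
2. Write down a prediction. GH62 should remove uncapped arabinose that has bare neighbours. Otherwise, expect an unmoved band and little released arabinose, unless the enzyme is known to tolerate that arrangement.
3. Run untreated, GH62-treated and GH51-treated aliquots side by side. Treat a standard bearing isolated arabinose likewise to expose an inactive enzyme.
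4. Score shifts against the untreated lane, using the table below. Ladder position does not give the sugar count of a branched fragment, and mobility must be calibrated for the gel and label in use.
5. Match each completely debranched product to its linear standard, then assign positions and linkages by NMR or tandem mass spectrometry.

| Band shifts with | Provisional reading |
|---|---|
| Both enzymes | Arabinose is isolated. |
| GH51 only | Arabinose has a substituted neighbour. |
| Neither enzyme | Arabinose may be absent or capped. |

In the last case, look for a xylose cap with a GH3 xylosidase known to remove one. A negative result is inconclusive, since neighbours might hinder GH3 too.

These readings rest on few enzymes, and reports differ between laboratories. Verify them with standards of known isolated and adjacent substitution. They are not established for polymers, doubly substituted xyloses, or acetylated or feruloylated material.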